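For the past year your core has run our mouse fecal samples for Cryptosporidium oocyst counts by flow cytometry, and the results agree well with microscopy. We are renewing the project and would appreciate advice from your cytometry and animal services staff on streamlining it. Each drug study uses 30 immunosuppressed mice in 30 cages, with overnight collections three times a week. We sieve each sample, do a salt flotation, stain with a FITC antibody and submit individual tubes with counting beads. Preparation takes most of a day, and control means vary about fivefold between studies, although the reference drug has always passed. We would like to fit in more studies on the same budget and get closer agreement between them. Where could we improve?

We'd start by shortening preparation and standardizing the inoculum.

- Try homogenizing weighed feces, filtering through 96-well mesh plates, staining and acquiring with beads on a plate loader. Compare against flotation on split samples, including low shedders. If debris limits sensitivity, consider qPCR.
- Fix the oocyst source, age and dose, mouse age and immunosuppression schedule. Include aliquots of one fecal standard in every run to separate assay drift from infection differences.
- Try two-hour collections at a fixed time to limit drying, then fix and batch samples.
- Reanalyze existing studies using two collections weekly, and drop the third if conclusions hold.
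- Test more compounds against shared controls, reporting log reductions against concurrent vehicle.

Housing in fours could cut cage charges and strengthen shedding, since dexamethasone-treated mice can shed much less when kept alone. Sample each marked mouse in a clean beaker for ten minutes. Pilot it first, since agreement between studies may not improve and the cage becomes the experimental unit, which may require more mice. If your controls shed reliably, single housing remains reasonable.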